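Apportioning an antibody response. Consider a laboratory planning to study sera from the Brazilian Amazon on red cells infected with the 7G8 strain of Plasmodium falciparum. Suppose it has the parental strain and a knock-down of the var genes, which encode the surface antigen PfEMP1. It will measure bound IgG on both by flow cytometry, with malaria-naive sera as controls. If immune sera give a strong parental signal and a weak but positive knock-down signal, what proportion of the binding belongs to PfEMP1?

The answer requires a second reference. In the 3D7 and E8B strains, Kenyan and Papua New Guinean sera deposit about twice as much IgG on var knock-downs as on parasites deleted for SBP1, which helps deliver PfEMP1 to the surface. Should this extend to 7G8 and Brazilian sera, assigning the whole remainder to other antigens would give PfEMP1 a smaller share than a knockout would.

The laboratory should therefore stain a matched SBP1 knockout beside its two lines, all as pigmented trophozoites, using a few reactive sera at 1:10. Subtracting uninfected-cell fluorescence and then each line's naive mean gives parental, knock-down and knockout signals P, K and T. The two estimates are (P − K)/P and (P − T)/P.

A student might ask, "Does anybody actually know why the knock-down binds more in those strains?" The cause is unsettled. Residual PfEMP1 is the leading explanation, but the knockout could instead carry less of another antigen. Since total IgG staining cannot separate these possibilities, report both estimates wherever T is below K.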